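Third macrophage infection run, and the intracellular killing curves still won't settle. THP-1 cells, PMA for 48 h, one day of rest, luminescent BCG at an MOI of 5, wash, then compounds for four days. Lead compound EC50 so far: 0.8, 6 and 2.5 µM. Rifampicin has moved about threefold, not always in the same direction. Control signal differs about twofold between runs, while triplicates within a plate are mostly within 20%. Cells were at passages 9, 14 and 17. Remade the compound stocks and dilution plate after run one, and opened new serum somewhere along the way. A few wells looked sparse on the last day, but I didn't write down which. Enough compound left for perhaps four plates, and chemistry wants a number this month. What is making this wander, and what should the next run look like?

My best bet is variable THP-1 differentiation and cell loss, from passage or serum, followed by inoculum variation. Stocks are less likely, since the EC50 moved again after remaking them.

1. Thaw early passage cells, fix one serum lot, rest three days after PMA and wash gently.
2. Use declumped, mid-log BCG, plate the inoculum and read day zero luminescence.
3. Rehearse with rifampicin alone, then run three independent lead plates, keeping one in reserve. Use eight threefold dilutions from 50 µM, include rifampicin and avoid edge wells.
4. Count nuclei in matched wells on days zero and four. Vehicle well losses implicate cells or infection, losses only at high doses suggest toxicity, and steady counts with shifting signal implicate BCG. If only infected wells thin, drop to MOI 2.

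Meanwhile, chemistry gets a provisional geometric mean of 2.3 µM, range 0.8 to 6.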